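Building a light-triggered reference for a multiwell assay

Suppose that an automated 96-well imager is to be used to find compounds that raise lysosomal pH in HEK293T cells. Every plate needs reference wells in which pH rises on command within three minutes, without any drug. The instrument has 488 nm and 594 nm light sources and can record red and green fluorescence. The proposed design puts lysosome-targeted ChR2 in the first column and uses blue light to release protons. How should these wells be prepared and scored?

Build the reference wells with the lysosome-targeted chloride pump NpHR3.0. Although ChR2 conducts protons, activating it at 488 nm lowers lysosomal pH within about one to three minutes in HEK293T cells with a working V-ATPase. The proposed reference would therefore move in the opposite direction from the compounds being sought. ChR2 also depolarises the lysosomal membrane, which may speed the V-ATPase enough to outweigh the leak, but that explanation is unproven.

Adding bafilomycin A1 is no remedy. Pretreatment with 1 µM abolishes the acidification, and pH then rises during illumination, but the drug's continuing action could account for that rise. The wells would also no longer be drug-free.

Prepare and score the plate as follows.

1. In the reference wells, coexpress mCherry-tagged lysosomal NpHR3.0 and lysosomal pHluorin.
2. In neighbouring wells, coexpress the lysosome-targeted tag alone and the same sensor.
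3. Record a pHluorin baseline at 488 nm. Keep any search for red cells brief, since that light can activate the pump.
4. Stimulate at 594 nm for three minutes while collecting pHluorin images at 488 nm. Give both kinds of well identical intensity, exposure and timing.
5. Subtract background, divide each cell's lysosomal signal by its baseline, and compare the two groups.

Expect progressive brightening in the NpHR3.0 wells over one to three minutes, which means that pH is rising. How the chloride pump brings this about is unsettled. The tag-only wells show how much of the change comes from illumination and imaging alone.

If an acidifying reference is also wanted, ChR2 suits that role. Load those wells with 10 µg/ml pHrodo Red dextran for six hours at 37°C and chase for one hour. This dye brightens as pH falls, and it avoids pHluorin's excitation light, which opens ChR2.

Assign the first column to NpHR3.0, and accept it as the reference once it brightens relative to the tag-only wells.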